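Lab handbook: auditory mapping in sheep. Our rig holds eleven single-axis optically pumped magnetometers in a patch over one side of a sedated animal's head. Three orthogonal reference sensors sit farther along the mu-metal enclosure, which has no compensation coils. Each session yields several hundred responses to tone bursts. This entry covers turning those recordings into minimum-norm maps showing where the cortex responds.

1. Filter, discard bad channels and regress out the references. Substantial interference may survive.
2. Provisionally apply first-order homogeneous field correction to remove its uniform part. Multiply data and lead field by I − N pinv(N), where N's rows are unit sensor orientations, and invert at rank eight if all channels survive.
3. Tolerate roughly halved amplitudes, because noise may shrink much more.
4. Calculate |peak mean − baseline mean| / baseline standard deviation with and without correction, since benefit in sheep needs checking. Keep the correction if this ratio improves across animals and maps remain anatomically plausible.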